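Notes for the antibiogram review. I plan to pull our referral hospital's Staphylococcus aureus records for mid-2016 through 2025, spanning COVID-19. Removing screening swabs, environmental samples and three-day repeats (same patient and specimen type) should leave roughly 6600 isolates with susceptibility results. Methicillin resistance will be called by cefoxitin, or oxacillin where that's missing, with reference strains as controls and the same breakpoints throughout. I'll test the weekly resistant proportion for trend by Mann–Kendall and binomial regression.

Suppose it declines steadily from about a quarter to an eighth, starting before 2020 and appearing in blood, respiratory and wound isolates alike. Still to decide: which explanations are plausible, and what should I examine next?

Let's start with what we're plotting: resistant isolates divided by all isolates tested. Could changing patient numbers during the pandemic manufacture a trend? If admissions halve, numerator and denominator shrink together, so we get noisier weeks with the same expected proportion. We would need a change in who gets cultured. Even if hospital-acquired isolates were 40% resistant and community isolates 10%, the hospital share would have to fall from half to under a tenth. That is a huge shift, and pandemic disruption fits poorly with a steady decline that began before 2020 across three specimen types.

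Next we might wonder about repeats, since a three-day window lets long-stay MRSA patients count several times. But to halve the proportion, their excess resampling would have to start at more than twofold and then disappear. That seems unlikely, and keeping only each patient's first isolate per year checks it cheaply.

So we should read this as a real decline in the MRSA share. Plausible explanations are better infection control and decolonisation, reduced fluoroquinolone or cephalosporin selection, waning of a dominant hospital clone, or expansion of susceptible lineages. Next we plot MRSA and susceptible isolates separately per 1,000 patient-days, which tells us whether MRSA fell or susceptible infections rose. We then split by ward and by community versus hospital onset, and compare the timing with antibiotic use and policy changes. Finally, we look for shifting co-resistance patterns and type any stored isolates to test clonal replacement.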